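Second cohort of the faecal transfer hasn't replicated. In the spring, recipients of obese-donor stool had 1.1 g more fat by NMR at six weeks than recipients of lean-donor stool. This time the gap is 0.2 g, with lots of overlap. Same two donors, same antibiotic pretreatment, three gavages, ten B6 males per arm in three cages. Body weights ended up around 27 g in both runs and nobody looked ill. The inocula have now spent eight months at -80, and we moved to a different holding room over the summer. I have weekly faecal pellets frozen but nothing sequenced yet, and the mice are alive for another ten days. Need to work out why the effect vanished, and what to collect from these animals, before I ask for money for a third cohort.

My best bet is that the communities engrafted differently, so sequence before funding another cohort. Send both inocula and both cohorts' pellets, where available, for 16S in one run, covering pre-gavage, week one and week six.

1. The inocula may have lost viability, especially without glycerol or after thawing. Donor taxa missing from week one would suggest this. Check by anaerobic culture, since sequencing also detects dead cells, and use fresh, single-use glycerol aliquots next time.
2. The spring effect may have been overestimated. With three cages per arm, 1.1 and 0.2 g may not really differ. Plot cage means today and test the cohort by donor interaction with cage as a random effect. Similar engraftment in both runs would favour this explanation.
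3. The room or mouse batch may have changed things. Early engraftment followed by convergence suggests resident regrowth or cross-contamination, calling for verified depletion and separate handling. Compare room temperatures and diet lots too.

Before the cull, repeat the NMR, measure food intake and collect faeces for bomb calorimetry. At the cull, standardise fasting, weigh fat pads, liver and caecum, and freeze caecal contents, plasma, colon, liver and fat. Bank some caecal contents anaerobically in glycerol.

For cohort three, budget for more cages and several donors per arm, since one pair can't establish an obesity effect.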